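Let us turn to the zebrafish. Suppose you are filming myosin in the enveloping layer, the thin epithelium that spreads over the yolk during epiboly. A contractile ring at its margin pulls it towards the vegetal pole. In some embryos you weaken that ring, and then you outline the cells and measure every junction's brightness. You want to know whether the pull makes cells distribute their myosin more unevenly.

The customary approach scores enrichment along the animal-vegetal axis, and its flaw is that simply turning a cell changes the answer. Picture a cell whose bright junctions sit thirty degrees off that axis. Projection multiplies its polarity by the cosine of twice that angle, which is one half. Now pull those junctions into line. Your score doubles, and not one molecule has arrived.

So let each cell have its own direction. Fit its junction intensities to m + a·cos2θ + b·sin2θ, with θ measured from the animal-vegetal axis. Think of a and b as the components of an arrow. Its length, A = √(a² + b²), is the polarity strength. Always average the lengths, because the arrows themselves can cancel.

To ask about recruitment, compare A and its rate of change across stage-matched embryos, with confidence intervals. To ask about alignment, compare the absolute value of ½·atan2(b, a). Might pulling really recruit myosin here? It might, since different laboratories get different answers. Plot both quantities for your tissue and see which one moves.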